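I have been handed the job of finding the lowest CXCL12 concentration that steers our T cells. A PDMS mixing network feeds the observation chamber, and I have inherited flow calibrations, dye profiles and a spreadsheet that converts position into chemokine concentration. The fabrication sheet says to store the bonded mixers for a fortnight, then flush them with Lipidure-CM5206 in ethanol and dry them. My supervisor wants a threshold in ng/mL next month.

Calculated concentrations hold only if the chemokine stays in solution, and PDMS coated from ethanol can adsorb protein as though untreated. My threshold could therefore come out too high. I'll coat fresh mixers in the hood with 0.5 wt% Lipidure in ethanol/chloroform, 1:9 by volume, and dry them until their weight settles. Swelling probably locks the polymer in, which would explain why the blocking outlasts ethanol washes and heat sterilisation. Since the evidence only covers albumin, I need to assay CXCL12 leaving the mixer before trusting that spreadsheet.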